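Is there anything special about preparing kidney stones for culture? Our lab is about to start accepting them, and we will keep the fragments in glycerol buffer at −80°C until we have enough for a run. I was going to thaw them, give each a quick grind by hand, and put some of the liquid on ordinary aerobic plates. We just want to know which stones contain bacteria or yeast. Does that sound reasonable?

The quick grind is the part to change. Expect 15 seconds by hand to miss about a quarter of the thawed stones that would grow after bead beating. That includes both bacteria and yeast, and sometimes stones with high counts. It rarely goes the other way, although beating can lose one species from a mixture.

Use a metal-bead tube containing the fragment and 1 mL of sterile 30% glycerol in phosphate-buffered saline. Give it a single 15-second run in a bead beater, after checking the speed and its unit.

A serviceable way to finish is to ice it for 10 minutes, pulse spin, and spread 10 µL of supernatant on each of 5% blood agar and MacConkey agar. Incubate at 37°C in 5% carbon dioxide for 48–72 hours. Each colony equals 100 colony-forming units per mL, and even a few deserve identification. Process a buffer-only tube too, and find the source first if it grows.

Make beating your routine for these frozen stones, and treat any negative from a quick grind as inconclusive.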